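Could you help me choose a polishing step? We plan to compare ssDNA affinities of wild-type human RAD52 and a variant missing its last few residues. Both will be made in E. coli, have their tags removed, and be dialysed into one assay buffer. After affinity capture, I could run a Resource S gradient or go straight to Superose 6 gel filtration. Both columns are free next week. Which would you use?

Many people would worry about salt from the gradient weakening binding, but your dialysis takes care of that. What matters is what each column leaves together. You are comparing multisubunit particles, and a chemically pure protein can still contain particles of similar size but different shape and activity. If a mutation changes their relative abundance, the average shifts without any binding site being damaged.

RAD52 can behave this way. It can form open rings of ten or fewer subunits and closed rings of eleven, with the closed ones binding ssDNA roughly tenfold less tightly. Removing the extreme C terminus can favour closure. Gel filtration may give you a handsome peak containing both, and SDS-PAGE, intact mass and CD would raise no alarm. Your variant could then seem severalfold weaker despite having normal open rings. This may not apply in your hands, since one lab obtains only closed rings, so treat the first run as a check.

Choose Resource S. Use 25 mM HEPES pH 7.0 with reductant and 0.2–0.6 M NaCl. If there are two peaks, pause the gradient at the first for five column volumes, around 0.28 M for untagged wild type, and then resume. That peak should be open rings, but get EM class averages for both proteins. Gel-filter each pool afterwards, and measure open against open at equal ring concentrations.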